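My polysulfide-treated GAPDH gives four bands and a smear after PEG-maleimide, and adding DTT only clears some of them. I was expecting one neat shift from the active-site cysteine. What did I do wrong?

Probably nothing. Your expectation is the likeliest problem, because PEG-maleimide labels ordinary thiols as well as persulfides, and GAPDH has several cysteines per subunit (four in rabbit, three in human). DTT removes PEG attached through a persulfide but leaves PEG on an ordinary thiol, so a partly reversible ladder is what you should see.

There are three contributions to consider, likeliest first:

1. Different numbers of cysteines are carrying PEG. Polysulfide can modify several sites and generate disulfides that block labeling, while buried thiols react slowly. Drive labeling to completion with 2 to 5 mM fresh PEG-maleimide in 1% SDS and 1 mM EDTA at pH 7 for 30 minutes.

2. Leftover polysulfide is consuming the reagent and promoting crosslinks, which can give upper bands and smearing. Start with reduced, desalted protein, try a two- to fivefold excess of polysulfide for 10 minutes, then spin desalt straight into the labeling mix.

3. PEG itself is distorting the gel. It interacts with SDS, broadening bands and exaggerating shifts. Use 2 or 5 kDa PEG, remove the excess by acetone precipitation, and load only 1 to 2 µg.

The quickest test is one gel of reduced and polysulfide-treated protein, each with and without PEG-maleimide, and each with and without 50 mM DTT afterward. Leave empty lanes beside the DTT samples, since it diffuses. Reduced, labeled protein should give one fully shifted band, so a ladder there points to incomplete labeling. Upper bands without PEG that clear with DTT are crosslinks. Treated protein that steps down the PEG ladder with DTT is your evidence for persulfides or longer sulfur chains. If the unlabeled lane shows crosslinks, some of that signal may come from sulfur bridges broken during labeling.

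To assign the signal to the active site, compare a serine mutant of the catalytic cysteine (Cys152 in human). If the ladder remains too crowded, trap with iodoacetamide, digest without reduction, and use LC-MS/MS. You will need good fragmentation, because the active-site tryptic peptide contains a second cysteine.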